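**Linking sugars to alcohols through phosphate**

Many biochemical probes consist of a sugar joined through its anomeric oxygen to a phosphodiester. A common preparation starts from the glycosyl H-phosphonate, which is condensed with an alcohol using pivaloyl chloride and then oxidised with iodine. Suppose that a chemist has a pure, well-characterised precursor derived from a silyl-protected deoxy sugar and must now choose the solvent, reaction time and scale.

Carry out both the condensation and the oxidation in 2,6-lutidine. The customary solvent, pyridine, can substitute for the activated phosphorus group of a reactive sugar, yielding substantial N-glycosyl pyridinium salt. Lutidine remains a base but is sterically hindered as a nucleophile.

For each 0.1 mmol of dry precursor, use 1–2.4 mL of solvent, 4–5 equivalents of alcohol and, added last, 2.5–4.5 equivalents of pivaloyl chloride. Condensation takes about a day at room temperature, and its endpoint should be established by ³¹P NMR. Oxidation then requires 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water for an hour at 0 °C. After a buffered thiosulfate quench, extraction and chromatography, the diester is isolated as its triethylammonium salt. Choose the scale assuming about 40% yield from a simple primary alcohol.

This guidance derives from a single sugar, so new substrates deserve a small test reaction. Pyridine is still appropriate for non-anomeric H-phosphonates and often serves for the less reactive acyl-protected sugars.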